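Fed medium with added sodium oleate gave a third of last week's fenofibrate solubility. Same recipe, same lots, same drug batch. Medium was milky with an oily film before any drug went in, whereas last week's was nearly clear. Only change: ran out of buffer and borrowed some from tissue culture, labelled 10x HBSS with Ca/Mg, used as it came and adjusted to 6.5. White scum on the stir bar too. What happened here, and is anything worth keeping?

The borrowed buffer almost certainly precipitated your oleate as calcium and magnesium soaps, hence the scum. Undiluted 10x HBSS contains about 13 mM calcium, 9 mM magnesium and 1.4 M sodium chloride. That much salt also disrupts the mixed micelles, leaving less to dissolve fenofibrate.

Discard the medium and exclude the result, since filtering or diluting won't restore the composition. Last week's data, your unused ingredients and the drug batch are all fine.

Remake it with your original buffer, as even 1x HBSS contains enough calcium to form soaps. First clean the glassware and stir bar with dilute acid, then ethanol and water. Check that the medium is nearly clear at 37 °C before adding drug, and solubility should return to about last week's value.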